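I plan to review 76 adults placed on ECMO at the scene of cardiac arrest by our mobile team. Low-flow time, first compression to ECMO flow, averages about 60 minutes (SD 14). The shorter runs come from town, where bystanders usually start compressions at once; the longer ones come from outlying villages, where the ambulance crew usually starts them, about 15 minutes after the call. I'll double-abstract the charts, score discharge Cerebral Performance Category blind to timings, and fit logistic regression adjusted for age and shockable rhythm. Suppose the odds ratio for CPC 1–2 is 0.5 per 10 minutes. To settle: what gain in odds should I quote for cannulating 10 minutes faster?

Quote no gain from this model. Inverting 0.5 suggests doubled odds for cannulating 10 minutes faster, but that probably overstates the benefit considerably.

Low-flow time starts at the first compression, so it omits the time spent with no circulation. Town patients have almost none, whereas village patients typically have 15 minutes or more, which by itself makes good neurological recovery very unlikely. Those same patients supply the long runs. The coefficient therefore charges their earlier brain injury to low-flow time, and faster cannulation cannot reverse that injury. Age adjustment and blinded scoring don't address this, and rhythm captures it only partly.

Abstract witnessed status, bystander CPR, location and collapse-to-compression time, using dispatch logs where possible. Then estimate the slope among witnessed arrests with immediate compressions. With only 76 patients, and no-flow and low-flow times so closely linked, expect a wide interval and little ability to separate them by adjustment. Faster cannulation very likely helps, but report 0.5 only as an association confounded by no-flow time.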